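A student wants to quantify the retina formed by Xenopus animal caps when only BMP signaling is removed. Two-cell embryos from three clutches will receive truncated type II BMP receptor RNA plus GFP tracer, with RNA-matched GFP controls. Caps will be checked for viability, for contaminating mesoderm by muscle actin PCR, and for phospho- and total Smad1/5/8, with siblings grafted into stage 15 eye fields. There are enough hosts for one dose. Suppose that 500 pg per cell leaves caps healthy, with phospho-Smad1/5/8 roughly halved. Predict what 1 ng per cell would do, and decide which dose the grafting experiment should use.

A truncated receptor competes with endogenous receptors, so doubling its RNA need not double its effect. Under simple competition, a dose that leaves half the signal would leave about a third when doubled. If the remainder comes from cells that inherited little RNA, the improvement will be smaller. Thus 1 ng should lower phospho-Smad1/5/8 further and favor neuralization, but probably will not abolish signaling.

Toxicity at the higher dose would appear in the viability check, and the matched GFP controls account for RNA load. Muscle actin PCR addresses contaminating dorsal mesoderm, while total Smad distinguishes reduced phosphorylation from lost protein.

Yet healthy, muscle-free caps with low phospho-Smad could form retina and still mislead, because none of these measurements shows that only BMP signaling was affected. TGF-β family pathways share receptor components, and an abundant truncated receptor risks interfering with activin/Nodal signaling through Smad2/3. Reducing that branch can itself favor neural fate, so retina produced by dual inhibition would be credited to BMP loss alone, though evidence from different labs is mixed on whether dual inhibition promotes retina. Muscle actin would give no warning, since blocking Smad2/3 also suppresses mesoderm. Such interference is not certain for this construct, but becomes more plausible as the dose rises.

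Retreating to 500 pg does not settle the matter. Its specificity is also untested, and with half the signal remaining, a poor retinal yield could simply reflect incomplete inhibition. Hosts are the scarce resource, whereas spare caps can distinguish the doses before any are used.

The student should therefore expose caps at both doses, alongside GFP controls, to a brief, subsaturating activin pulse and blot for phospho-Smad2. The pulse is needed because basal signal in caps may be too faint to reveal inhibition. Graft at 1 ng if it preserves that response, leaves caps healthy and lowers phospho-Smad1/5/8 further. Otherwise, use 500 pg, provided its response is intact, and describe the result as partial BMP inhibition. If both doses blunt the response, save the hosts for a more selective inhibitor.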